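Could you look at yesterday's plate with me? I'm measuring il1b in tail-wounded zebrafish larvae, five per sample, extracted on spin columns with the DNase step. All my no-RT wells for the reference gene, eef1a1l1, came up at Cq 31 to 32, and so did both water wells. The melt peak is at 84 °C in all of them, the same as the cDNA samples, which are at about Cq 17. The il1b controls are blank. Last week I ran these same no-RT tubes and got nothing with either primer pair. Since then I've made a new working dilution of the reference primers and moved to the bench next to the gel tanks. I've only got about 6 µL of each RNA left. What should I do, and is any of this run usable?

The run is usable. Your background is 14 to 15 cycles behind the samples, less than 0.01% of their reference signal, and the il1b controls are clean. Analyze it as usual and note the contamination.

The likeliest cause is old eef1a1l1 PCR product in the new primer dilution, perhaps picked up near the gel tanks. The matching melt peak argues against primer dimer, and equal signal in the water wells points away from genomic DNA, so don't spend any RNA on another DNase treatment.

Move away from the gel area, wipe the bench and pipettes with fresh 10% bleach followed by water, and remake the dilution with unopened water and filter tips. Then run water-only triplicates comparing the suspect and fresh dilutions, using fresh master mix and including one cDNA positive control.

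If only the suspect dilution amplifies, discard it. If both are blank, the source was probably the bench, pipettes or previous reagents. If both amplify, repeat with borrowed pipettes, and reorder the primers if it persists, since the stock may be contaminated. Any repeat of the experiment can use your existing cDNA.

From now on, freeze primers in small aliquots, and keep opened PCR products and gel-loading pipettes away from where you set up.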